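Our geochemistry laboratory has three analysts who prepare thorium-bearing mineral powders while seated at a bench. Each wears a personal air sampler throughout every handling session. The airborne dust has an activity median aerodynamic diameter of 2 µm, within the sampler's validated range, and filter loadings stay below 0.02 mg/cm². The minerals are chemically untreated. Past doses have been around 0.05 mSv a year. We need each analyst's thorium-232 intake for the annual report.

Intake will be calculated directly from each analyst's filters.

Air records can understate intake severalfold when an inlet misses coarse particles, when a job-group average stands in for a more exposed individual, or when heavy labour raises breathing above the assumed rate. Highly exposed workers then need checking by urine or lung measurements. Here, each analyst's entire exposure is sampled with a device validated for this fine dust, during seated work. The filters therefore represent the air each person breathed, and the usual calculation applies.

1. We will match every filter to its analyst and session, and confirm the pump flow and running time.
2. We will count long-lived alpha activity after the short-lived radon and thoron products have decayed, subtract the blank, and allow for counter efficiency.
3. We will weigh the filters as usual. At these loadings, self-absorption loses less than 1% of the counts and will not affect the report.
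4. We will divide activity by sampled volume to obtain Bq/m³. We will then divide by six to obtain thorium-232, taking the decay chain in these untreated minerals to be in equilibrium.
5. We will multiply each concentration by the session's hours and the light-work breathing rate of 1.2 m³/h.
6. We will sum the sessions for each analyst. An occasional failed filter will be replaced by that analyst's arithmetic mean concentration and flagged.
7. We will report annual intake with its counting uncertainty, and convert it to dose using the current ICRP coefficient for slowly absorbed material of this particle size.

No urine collection or lung counting is planned. At these doses, lung burdens would be far below detection, and any occupational thorium in urine would be hard to separate from the dietary contribution. The air results will stand as the intakes of record, without any additional multiplier.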